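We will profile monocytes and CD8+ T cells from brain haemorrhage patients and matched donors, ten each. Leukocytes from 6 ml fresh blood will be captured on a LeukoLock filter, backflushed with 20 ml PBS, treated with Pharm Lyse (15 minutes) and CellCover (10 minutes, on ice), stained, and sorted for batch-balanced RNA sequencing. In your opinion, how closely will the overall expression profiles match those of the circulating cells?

A LeukoLock filter retains leukocytes in a fibrous mesh while most red cells and plasma pass through. Backflushing releases a portion of the captured cells, Pharm Lyse removes residual red cells with ammonium chloride, and CellCover is intended to stabilise the cells and their RNA for staining and sorting. Sorting then defines the populations, so differences in recovery between monocytes and T cells mainly affect yield.

The step that gives me pause is the filter, since contact with fibres and shear during flushing could activate or damage cells. To distort the overall profiles, however, it would have to change a large share of their RNA. Capture and flushing take only minutes, and just 15 minutes of lysis follow before the cells are chilled and stabilised. That is enough for some immediate early transcripts, such as FOS, JUN and EGR1, to rise, especially in monocytes, as they can with any isolation method. Broad reprogramming generally needs an hour or more in warm conditions. Badly damaged cells will mostly be lost during washing or excluded by the sorting gates. Patients and donors also undergo the same handling, so a small handling signature should be largely shared.

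Incomplete recovery is also affordable. Six millilitres of blood contains roughly one to three million cells of each type, so even a modest fraction provides ample material for low-input sequencing.

I therefore expect the overall profiles to match those of the circulating cells closely, about as well as with other prompt isolation methods. Monocytes and CD8+ T cells should separate clearly, with their characteristic expression programmes and relative transcript abundances largely preserved. With fresh blood, consistent processing times and balanced sequencing batches, the protocol is suitable for comparing the ten patients with their matched donors as planned.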